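A biochemist would naturally assume that if a protein attached to DNA reduces unwinding, it has blocked the helicase's path. Yet with CMG helicase on short forks, attaching the protein after loading can remove the effect. It probably obstructs loading instead. Broadly, an ability can be present but go unseen because the measurement has another prerequisite.

**Exercise**

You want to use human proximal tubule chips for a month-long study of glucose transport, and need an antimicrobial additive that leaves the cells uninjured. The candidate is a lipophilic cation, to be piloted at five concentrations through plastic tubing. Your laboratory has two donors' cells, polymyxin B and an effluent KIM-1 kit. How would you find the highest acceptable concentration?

**Solution**

The convenient kit has prerequisites besides the thing you care about, and a failure in any of them reads as "nothing happened". Unwound DNA requires loading as well as passage, while effluent KIM-1 requires expression and shedding as well as injury. Taking the highest dose with a flat marker could therefore set your limit too high, and you would study transport in dying tubules.

KIM-1 can stay flat at ten times a concentration that kills cells, although the evidence is narrow and the reason unproven. A rise with polymyxin B doesn't exclude this for your additive. The biochemist can complete the extra step beforehand, but you must bypass it.

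Dose for the intended duration, then stain all groups in the chips with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342. Calculate viability as 100 × (nuclei − dead cells) / nuclei. Measure additive and metabolites in inlet medium, effluent and lysates, using a cell-free chip to estimate losses to plastic. Choose the highest concentration with confirmed exposure and neither excess death nor raised KIM-1.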